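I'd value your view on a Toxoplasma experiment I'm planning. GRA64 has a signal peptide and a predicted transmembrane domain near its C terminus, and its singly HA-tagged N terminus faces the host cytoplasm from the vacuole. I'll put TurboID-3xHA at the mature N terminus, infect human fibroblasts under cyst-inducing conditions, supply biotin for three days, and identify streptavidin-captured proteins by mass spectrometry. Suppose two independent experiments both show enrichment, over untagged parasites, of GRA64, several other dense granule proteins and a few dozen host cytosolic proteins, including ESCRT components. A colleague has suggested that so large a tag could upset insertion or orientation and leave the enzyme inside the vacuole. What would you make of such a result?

TurboID adds roughly 35 kDa, so it could conceivably hinder insertion. But what would a trapped enzyme label? Its reactive biotin-AMP acts over roughly ten nanometres, so I'd expect vacuolar proteins and very little host cytosol. You would have dozens of host cytosolic proteins, twice, above the untagged background, which is hard to square with that. The dense granule hits don't suggest misorientation either, since those proteins travel with GRA64 and several share its membrane. Some fusion could remain inside without undermining the host labelling. I'd conclude that enough TurboID faces the host cytoplasm, and take those proteins, ESCRT components included, as candidate neighbours of GRA64 at the vacuole surface.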